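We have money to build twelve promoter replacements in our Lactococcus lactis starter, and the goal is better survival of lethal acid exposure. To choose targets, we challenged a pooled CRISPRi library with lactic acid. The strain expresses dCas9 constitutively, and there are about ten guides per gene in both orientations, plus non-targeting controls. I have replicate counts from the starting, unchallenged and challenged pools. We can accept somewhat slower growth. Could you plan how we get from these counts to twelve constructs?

Some of your best candidates may be genes that a standard ranking reports as missing. Strong guides, which pair with the coding strand, eliminate ribosomal knockdowns before the challenge. Template-strand guides lower expression only slightly, which keeps those cells in the pool but is enough to matter for such dosage-sensitive genes. They also resemble the modestly weakened promoters you could actually build.

First, split the guides by strand and keep them apart throughout. Use only your non-targeting guides for the null.

Second, convert counts to frequencies. Calculate log2(unchallenged/starting) for baseline fitness and log2(challenged/unchallenged) for acid response.

Third, find the unchallenged count below which replicate agreement deteriorates. Score a gene from coding-strand guides if at least two exceed it. For essential genes whose strong guides are gone, use template-strand guides and label the result as a partial knockdown. A flat score there does not rule a gene out.

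Fourth, average the chosen guides and compute Z = (gene mean − null mean)/null standard deviation. Run Mann-Whitney tests against the null guides with a multiple-testing correction.

Fifth, plot template-strand responses by functional class. I would expect ribosomal genes to move toward tolerance together. That has been shown directly only with antibiotics in one species, so this plot is your check for acid. Do not extend the expectation to all essential genes, because repressing wall synthesis or replication often sensitizes cells.

Sixth, shortlist from both sets of scores. Among the partial knockdowns, favor those with a modest baseline cost, which suggests real repression, and those last in their operons.

Finally, make inducible knockdowns, titrate them to about 50–90% of control fitness without acid, and count colonies before and after challenge. Slow growth alone can mimic enrichment when the unchallenged pool completes more doublings. Spend your twelve constructs on genes that improve absolute survival.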